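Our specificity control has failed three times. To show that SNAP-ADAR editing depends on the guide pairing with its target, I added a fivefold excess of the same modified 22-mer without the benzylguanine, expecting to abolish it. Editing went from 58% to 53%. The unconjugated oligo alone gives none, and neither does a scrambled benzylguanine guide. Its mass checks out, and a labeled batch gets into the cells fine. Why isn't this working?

Most likely nothing is wrong with your reagents, and competition is just a weak test here. Editing is irreversible and accumulates, whereas blocking is temporary. Your inactive scrambled guide is already good evidence that pairing matters.

These are the causes I'd consider, likeliest first:

1. The competitor doesn't stay on the target. Short modified guides appear to bind briefly and leave, however well they resist nucleases. Each time a competitor comes off, an enzyme-bound guide gets another chance, so even a tenfold excess may do little.
2. The active guide is saturating. If 58% is on the plateau, a large loss of occupancy barely changes the endpoint. Titrate down in threefold steps to half-maximal editing, then compete at 20- to 50-fold excess and harvest at 6 to 12 hours.
3. The functional excess is less than fivefold. Labeled oligo can look well delivered while sitting in endosomes, and extra oligo changes the lipid complexes. Keep total oligo and lipid constant using an unrelated filler with the same chemistry.

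I'd drop the competition, but brief binding isn't proven, and one more plate can check the alternatives. Run your usual and half-maximal guide doses, each with filler, simultaneous competitor or competitor added 4 to 6 hours earlier, staying within a tolerated total dose. Inhibition only at the low dose points to saturation, and inhibition only with pretreatment points to timing, though a head start shouldn't help an oligo that soon leaves. If neither works, that fits brief binding, without excluding poor delivery.

The control I'd actually put in the paper is a mismatch series. Keep the benzylguanine, chemistry and central editing window, and put two, four or six mismatches in the flanking arms. Test these at a subsaturating dose, where editing should fall as pairing weakens. Add a benzylguanine guide against another transcript, showing that each guide edits only its own target.

If a reviewer wants more, mutate the binding site in a reporter and restore editing with a compensating guide. That rescue demonstrates pairing more directly than competition could.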